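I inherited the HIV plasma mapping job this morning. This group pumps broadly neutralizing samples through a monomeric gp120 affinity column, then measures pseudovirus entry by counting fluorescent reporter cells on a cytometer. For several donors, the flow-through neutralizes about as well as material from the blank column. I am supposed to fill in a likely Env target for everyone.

Writing "not N332" beside those donors could misclassify real V3-glycan responses. My column, just like beads, catches only what binds that particular monomer, and maybe half of broad N332-dependent samples could pass through still active.

So I need single and double supersite glycan knockouts for every donor, with the doubles covering reliance on neighboring glycans. I'll compare their ID50s with the parents' and trust consistent drops in four or more strains over the column. Other groups don't all see this mismatch, so I'll count how often it happens here.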